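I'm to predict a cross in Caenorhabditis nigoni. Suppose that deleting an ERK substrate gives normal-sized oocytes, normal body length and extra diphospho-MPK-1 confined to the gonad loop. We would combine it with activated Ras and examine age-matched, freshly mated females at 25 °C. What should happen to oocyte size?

Sperm supply affects MPK-1 activation, but all these females will be freshly mated, so I can drop that worry. What remains is that I'm forecasting an endpoint from a preliminary state, which can look favorable while later steps stall. Certain nucleotides stabilize mouse leukemia virus cores yet, inexplicably, fail to restore their DNA synthesis.

My stained loop could be equally unproductive, and predicting tinier oocytes could be backwards. In C. elegans, rskn-1 loss gives this pattern but suppresses activated Ras and enhances weak mpk-1. Ras-driven small oocytes go with precocious early pachytene activation.

Loop staining thus gives me no grounds to claim increased output, and I'll tentatively predict suppression. To settle it in this species, I'll score early pachytene in the double, add a weak mpk-1 cross, and measure oocytes at 20 and 25 °C. If I'm right, the deletion should enlarge them in both backgrounds.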